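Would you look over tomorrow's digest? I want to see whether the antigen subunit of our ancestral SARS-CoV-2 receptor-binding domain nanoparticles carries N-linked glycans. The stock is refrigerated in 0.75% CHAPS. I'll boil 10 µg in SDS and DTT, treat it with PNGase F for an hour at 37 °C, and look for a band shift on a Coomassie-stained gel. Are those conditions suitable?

Yes, they are. Warmth is a problem for this material when it has to keep its shape, as in storage or a receptor-binding assay. One scaffolded trimer of the ancestral domain melts at around 37 °C in 0.75% CHAPS, well short of the 49 °C in print, and its particles belong at 22–27 °C or in the refrigerator. The detergent's role is uncertain, and detergent results depend on whose lab you ask, so for such work you would check your own melting curves with and without it.

Your sample, however, will already have been boiled in SDS and DTT. It has no native fold left to protect, and unfolding helps the enzyme reach the glycans. A melting curve would change nothing in your plan, so follow the ordinary procedure.

1. Withdraw 10 µg for the digest and 10 µg for a control, then return the stock to the refrigerator.
2. Bring each portion to 0.5% SDS and 40 mM DTT, and heat at 100 °C for ten minutes.
3. Cool the tubes and spin them briefly, so that the enzyme won't meet hot liquid.
4. Add the supplier's reaction buffer and NP-40 to 1%. Take particular care over this, because SDS inhibits PNGase F unless a nonionic detergent is present to counter it.
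5. Add the recommended amount of enzyme to the digest and an equal volume of water to the control. Incubate both at 37 °C for one hour.
6. Run them in neighbouring lanes, with an enzyme-only lane so that you can recognise the PNGase F band, and stain the gel.

If the antigen subunit carries N-linked glycans, it should run faster after treatment, often as a sharper band. That shift needs neither receptor binding nor intact particles. Go ahead with the digest at 37 °C.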